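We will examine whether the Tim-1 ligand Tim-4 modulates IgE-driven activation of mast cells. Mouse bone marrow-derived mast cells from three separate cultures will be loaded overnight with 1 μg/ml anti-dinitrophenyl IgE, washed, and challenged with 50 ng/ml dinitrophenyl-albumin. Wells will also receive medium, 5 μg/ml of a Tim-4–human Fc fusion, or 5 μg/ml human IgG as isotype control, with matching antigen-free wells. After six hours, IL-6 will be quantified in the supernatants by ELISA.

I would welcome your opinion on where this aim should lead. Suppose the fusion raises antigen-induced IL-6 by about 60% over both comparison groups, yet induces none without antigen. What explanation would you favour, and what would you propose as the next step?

The comparison turns on what the fusion brings that human IgG does not, apart from Tim-4. One candidate is different Fcγ receptor engagement, since mouse mast cells can bind human Fc. Your control supplies Fc at a similar molar concentration, and their low-affinity receptors bind monomers poorly at a few tens of nanomolar. The match would fail if the fusion were aggregated or clustered on cells, but it would then need to give a net activating signal. These cells carry abundant inhibitory FcγRIIB, and strong FcγRIII cross-linking should release some IL-6 without antigen. With IgG matching medium and the fusion silent alone, I think Fc is an unlikely explanation for a 60% rise.

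The two preparations could also differ in endotoxin, which synergises with IgE receptor signalling. However, it induces IL-6 by itself in these cells, so your antigen-free wells argue against a meaningful dose. Checking the lot's endotoxin specification is a proportionate precaution.

A separate question is which partner Tim-4 uses. It also binds phosphatidylserine, which activated mast cells can expose. This would not undo the finding that Tim-4 enhances the response, but it means the experiment alone cannot assign the effect to Tim-1.

I would favour Tim-4 acting as a costimulator that amplifies FcεRI signalling without triggering the cells itself, with Tim-1 as the leading candidate receptor. Next, confirm surface Tim-1 and repeat the experiment in Tim-1-deficient or knockdown cells beside matched controls. I would expect the enhancement to disappear while the antigen response largely remains. An Fc-silent fusion can be included to close off the Fc question. If the effect requires Tim-1, move on to an antigen titration, IL-6 mRNA, and Syk, PLCγ1 and ERK phosphorylation to locate where the signals converge.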